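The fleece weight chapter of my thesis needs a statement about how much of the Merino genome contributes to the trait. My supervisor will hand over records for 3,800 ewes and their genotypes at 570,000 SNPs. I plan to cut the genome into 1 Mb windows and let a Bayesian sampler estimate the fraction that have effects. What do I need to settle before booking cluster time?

Data like these come from weighing each ewe's fleece while a chip reads hundreds of thousands of her markers, leaving me 150 SNPs per record. In cattle simulations, that imbalance makes a shared-variance model turn a true fraction near one tenth into nearly one. I should anticipate the same in sheep and check. Giving windows their own variances would just hand back roughly my starting guess.

My first jobs will therefore be artificial traits with known fractions, built on these ewes. I will fit one shared variance, starting from 0.04 and 0.4, on all markers and on 50,000 evenly spaced ones. SNP inclusion within an active window of m markers will be 2/m and 10/m respectively, never above one.

If all markers recover the truth, I estimate directly. If only the sparse set does, I estimate there and try holding that value fixed at full density, comparing it on the artificial traits with a run given the truth. If neither does, the chapter presents several assumed fractions.

I will book the simulations first.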